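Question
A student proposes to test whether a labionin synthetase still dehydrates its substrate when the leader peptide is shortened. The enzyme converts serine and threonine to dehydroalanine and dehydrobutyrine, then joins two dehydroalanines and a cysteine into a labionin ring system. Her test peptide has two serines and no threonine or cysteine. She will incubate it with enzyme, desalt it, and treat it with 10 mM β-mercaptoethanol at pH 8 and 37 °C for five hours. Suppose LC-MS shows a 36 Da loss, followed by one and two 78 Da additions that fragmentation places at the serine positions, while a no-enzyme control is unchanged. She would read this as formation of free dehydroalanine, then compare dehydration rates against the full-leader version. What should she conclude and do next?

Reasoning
Let's see whether anything other than two free dehydroalanines could give that pattern. Losing 36 Da means two waters, and there are two serines with no threonine to compete. The usual ambiguity with these enzymes is that ring formation changes no mass, so dehydrated and cyclised peptides look alike. But labionin formation starts with a cysteine thiol attacking one dehydroalanine, and the resulting enolate attacks the second. Her peptide has no cysteine, so that route cannot start.

Could mercaptoethanol stand in for the missing cysteine and trigger a crosslink? It is a thiol, so that deserves a thought. It arrives after the enzyme incubation and desalting, though, and in water the enolate should simply pick up a proton. A crosslink would also consume both alkenes for a single addition, whereas she sees two additions, located at the two serine positions. The singly modified species is just what an unfinished reaction would give.

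Could the treatment create the dehydroalanine itself? I know this enzyme family works through phosphoserine, which can undergo elimination in base, and the no-enzyme control would not reveal that because it contains no phosphoserine. However, that chemistry generally needs much harsher conditions than pH 8 at 37 °C, and the water loss is seen before the additions. The unchanged control disposes of any reaction with ordinary serine. A mixed disulfide would need cysteine and add 76 Da, while a loosely associated adduct would not map to those residues on fragmentation.

The five-hour labelling step need not blur the kinetics either, since it only identifies the product, and dehydration can be followed directly through the 18 and 36 Da losses she already measures.

So I am confident that her reading is right. The enzyme still dehydrates both serines with the shortened leader, leaving free dehydroalanines, and she should go ahead with the rate comparison against the full-leader version as she proposed.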